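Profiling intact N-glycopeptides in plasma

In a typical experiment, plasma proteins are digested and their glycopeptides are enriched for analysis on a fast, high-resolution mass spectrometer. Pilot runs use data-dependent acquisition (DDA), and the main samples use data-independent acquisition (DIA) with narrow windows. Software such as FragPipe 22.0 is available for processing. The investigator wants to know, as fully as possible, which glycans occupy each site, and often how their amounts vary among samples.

Identifying a glycopeptide does not guarantee it a place in a spectral library. By default, the glyco-N-DIA workflow of FragPipe 22.0 writes out only modifications bearing UniMod identifiers. Expect to lose approaching half of the identifications. Since the loss follows the search, acquiring more data or searching more glycans cannot prevent it.

Direct searching of the DIA spectra in Byonic gives about twice the default library's coverage. Other ways around the library are poor substitutes: DIA-Umpire followed by MSFragger reaches around a quarter of the direct depth, and giving MSFragger the files as DDA yields next to nothing.

First, set the precursor range from the pilot identifications. On an Orbitrap Astral, begin with m/z 955–1655, 3 Th windows, 4 ms injections and 30% normalized collision energy. Wider windows mix more precursors, and higher energy depletes informative Y ions.

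Second, search directly, computing precursor mass and charge from MS1. Permit two precursors per scan, with 10 ppm precursor and 20 ppm fragment tolerances. Apply a 1% false discovery rate per run, and require repeat detection across any technical replicates.

Third, audit any DDA library needed for quantification. Reduce the accepted identifications and the library to unique peptide-glycan pairs, then calculate, overall and by composition:

Retention = pairs exported ÷ pairs identified.

Look up vanished compositions in the builder's UniMod table.

Fourth, try extending that table or using a builder that accepts arbitrary masses. Neither repair is proven, so audit again and confirm that restored glycans are quantified. Failing that, report direct-search coverage and describe quantification as partial.

Finally, examine Y ions and monoisotopic peaks for important assignments. Two fucoses differ from one sialic acid by just 1.02 Da, and oxidation mimics the hexose-fucose difference.

The supporting evidence is narrow, engines differ in error control, and extra peptide matches do not establish correct glycans. Other versions may export differently, which the audit will reveal.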